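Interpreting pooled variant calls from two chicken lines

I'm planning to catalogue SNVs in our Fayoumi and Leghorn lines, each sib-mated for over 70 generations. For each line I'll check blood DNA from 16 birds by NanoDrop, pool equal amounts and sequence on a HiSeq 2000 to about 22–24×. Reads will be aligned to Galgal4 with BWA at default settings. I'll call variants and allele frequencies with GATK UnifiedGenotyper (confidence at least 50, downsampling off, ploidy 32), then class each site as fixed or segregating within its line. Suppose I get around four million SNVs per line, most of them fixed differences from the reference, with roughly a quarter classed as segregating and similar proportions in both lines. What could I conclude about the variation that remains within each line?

I start with what a chromosome in these birds has been through. Each generation of sib mating removes about 19% of the remaining heterozygosity, so after 70 generations less than a millionth should survive under neutrality. New mutations, selected regions and pedigree lapses can add some back, but a million segregating sites per line would be very surprising.

Next I follow a DNA fragment out of a nucleated red cell. Its sequence changes little during extraction and pooling, but it is then sheared, copied, read imperfectly and placed on Galgal4. If it comes from a duplicated region that is collapsed or missing in that assembly, it lands on a related copy. A fixed difference between copies now looks like two alleles, even if every bird is identical. Mismapping across just 1% of a billion bases, with copies differing by a few percent, could produce hundreds of thousands of calls. These can easily pass confidence 50 and would recur in both lines.

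The caller then treats roughly 23 reads as a sample of 32 chromosomes. One discordant read, at about 4%, resembles one real chromosome, at about 3%. The confidence threshold removes most isolated errors at reference sites, but it measures whether a variant exists, not whether it segregates. A fixed difference with a stray reference read can therefore pass and be misclassified. Meanwhile, a real single-copy allele goes unread about half the time.

I would trust most of the fixed differences, but I would not conclude that a quarter of the variants still segregate. Much of that class is probably artefact, and the similar proportions may reflect the shared pipeline. I would exclude repeats and sites with excess depth or poor mapping, inspect sites segregating in both lines, and then genotype individual birds. Real variation should show differing genotypes, usually in linked blocks, whereas collapsed duplicates will make nearly every bird look heterozygous. Until then, the remaining variation is unquantified and probably much lower.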